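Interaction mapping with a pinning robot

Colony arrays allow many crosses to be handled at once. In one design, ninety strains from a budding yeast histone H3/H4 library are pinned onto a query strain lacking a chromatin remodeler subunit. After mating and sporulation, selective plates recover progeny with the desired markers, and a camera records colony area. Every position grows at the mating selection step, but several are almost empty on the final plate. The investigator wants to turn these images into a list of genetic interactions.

An empty position shows that few selected progeny grew, but does not show why. A library strain that has become diploid retains its markers and passes the mating step. With a haploid query it forms a triploid, most of whose spores die from unbalanced chromosome sets. The camera can record this as synthetic lethality, and repinning will reproduce it.

Measure the parents' DNA content by flow cytometry before pinning, including haploid and diploid references. If the array has already been run, begin with the hits. Cycling haploids give 1C and 2C peaks, whereas diploids give 2C and 4C. Without a cytometer, cross each candidate to wild type and dissect tetrads alongside a control cross. Heavy death across all genotypes suggests abnormal ploidy, and that parent should be replaced.

Passing this test does not exclude secondary mutations. For every interaction to be claimed, integrate the histone allele into a fresh haploid, construct a matching wild type, and confirm sequence and ploidy. Repeat the cross with several independent isolates. Assign the interaction to the substitution only when the defect returns and tracks with the combined mutations.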